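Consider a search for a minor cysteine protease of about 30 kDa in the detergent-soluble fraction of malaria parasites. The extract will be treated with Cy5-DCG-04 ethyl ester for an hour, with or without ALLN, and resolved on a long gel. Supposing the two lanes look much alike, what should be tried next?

Notice that the reagent was designed to be altered by living cells, and none is present. A group added for permeability may remain attached in an extract, changing what the reagent reacts with.

The retained group here would be the ester, which masks a carboxylate that probably assists active-site positioning. When proteases are scarce, most ester-labelled bands can be nonspecific. They appear in both lanes and may cover the one band that differs, inviting the false conclusion that the enzyme is inactive. Longer labelling may only deepen this background.

The next experiment should use the free acid, which can be more specific. Prepare it freshly by incubating the probe for one hour in 10 mM NaOH and 10% DMSO. Repeat both lanes with 1 µM hydrolysed probe, using 10 µM ALLN as competitor. The shared bands should weaken, making any ALLN-sensitive band easier to see.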